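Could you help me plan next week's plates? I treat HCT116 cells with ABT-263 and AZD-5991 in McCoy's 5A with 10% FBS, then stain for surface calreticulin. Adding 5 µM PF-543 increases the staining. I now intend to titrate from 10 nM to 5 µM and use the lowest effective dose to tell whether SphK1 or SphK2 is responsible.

Change the serum before you titrate. FBS contains sphingosine-1-phosphate (S1P), the lipid these kinases make, and that outside supply may hide complete SphK1 inhibition. Your curve could then point to SphK2 for the wrong reason.

1. Seed in complete medium. After 24 hours, rinse and switch to 5% delipidated FBS for all treatments. Keep a parallel plate in 5% ordinary FBS, preferably from the same lot.
2. Find a submaximal stimulus for each plate. Lipid removal may sensitize cells, so begin around 0.25 µM ABT-263 and 0.125 µM AZD-5991.
3. Apply your PF-543 series with and without the stimulus for 20–24 hours. Concentrate on 100 nM, which can be enough in delipidated serum. Your 5 µM dose inhibits both enzymes.
4. For each medium, divide the combination signal by the stimulus-only signal.

A nanomolar response after lipid removal supports SphK1 inhibition being sufficient in that medium. Consider SphK2 or another target if you still need micromolar doses despite verified SphK1 inhibition. The masking explanation remains unproven, so see whether albumin-bound S1P, restored to your ordinary medium's measured level, cancels the response.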